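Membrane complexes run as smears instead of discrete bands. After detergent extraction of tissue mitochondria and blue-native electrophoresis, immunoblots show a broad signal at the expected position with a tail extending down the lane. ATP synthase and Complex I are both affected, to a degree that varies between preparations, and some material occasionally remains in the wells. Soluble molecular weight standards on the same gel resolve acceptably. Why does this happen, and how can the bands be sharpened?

The likeliest cause is incomplete solubilisation. Too little detergent leaves complexes in variably sized patches of lipid, which smear or stay in the well. The sharp standards largely clear the gel and buffers.

Measure protein in every preparation and fix the detergent ratio by mass. Titrate one sample at 1.5, 2.5 and 4 g DDM per g protein, or 4 to 8 g/g digitonin if you want supercomplexes. Extract at about 5 mg/ml for 15 minutes on ice, then spin at 20,000 g for 30 minutes, or 100,000 g for 15 if material still sticks in the wells. Avoid the pellet and any floating fat.

Next, consider insufficient dye or excess salt, both of which promote aggregation. Add Coomassie G-250 just before loading at a quarter of the detergent mass, and start with 0.02% in the cathode buffer. Wash away KCl and extract in 50 mM NaCl, 50 mM imidazole, 2 mM aminohexanoic acid and 1 mM EDTA, pH 7.0.

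Run the titration cold at both 10 and 30 µg per lane. Improvement with more detergent confirms poor extraction, while improvement only at the lower load indicates overloading. If the downward tail grows with detergent, the complexes are dissociating, so use less or switch to digitonin. If nothing helps, suspect degradation and prepare fresh mitochondria with protease inhibitors.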